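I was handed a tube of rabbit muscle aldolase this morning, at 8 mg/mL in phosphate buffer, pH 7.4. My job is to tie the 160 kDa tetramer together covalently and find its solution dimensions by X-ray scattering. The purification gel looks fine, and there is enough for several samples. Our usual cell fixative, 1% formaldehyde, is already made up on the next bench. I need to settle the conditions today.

I will leave that bottle alone, since 1% formaldehyde can clump isolated proteins within ten minutes and inflate the dimensions I want. BS³ at 1-10 mM should preserve the curve for up to an hour. I'll use it freshly dissolved at 1 mM for 30 minutes, then quench with 50 mM Tris, pH 8. My fallback is 0.1% formaldehyde for at most 20 minutes, stopped with 500 mM Tris, pH 8. Either way, I'll reject samples whose background-subtracted intensity exceeds untreated aldolase below about q = 0.5 nm⁻¹.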